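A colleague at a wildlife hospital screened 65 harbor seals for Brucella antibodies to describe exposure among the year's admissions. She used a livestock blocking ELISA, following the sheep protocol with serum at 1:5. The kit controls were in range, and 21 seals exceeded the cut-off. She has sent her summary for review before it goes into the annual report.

These readings arise when serum prevents the kit's antibody from binding, so nonspecific blocking also looks like exposure. Livestock dilutions give false positives in dolphins and may do so in seals. She should run culture-confirmed seal sera and dozens from known-unexposed captive seals in duplicate at 1:5, 1:10, 1:20 and 1:40. Among dilutions without false positives, she should pick whichever detects the most confirmed cases, since overdilution loses them, and then retest the admissions. The provisional dolphin setting for the INgezim kit, 1:20, cannot be assumed to suit seals.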